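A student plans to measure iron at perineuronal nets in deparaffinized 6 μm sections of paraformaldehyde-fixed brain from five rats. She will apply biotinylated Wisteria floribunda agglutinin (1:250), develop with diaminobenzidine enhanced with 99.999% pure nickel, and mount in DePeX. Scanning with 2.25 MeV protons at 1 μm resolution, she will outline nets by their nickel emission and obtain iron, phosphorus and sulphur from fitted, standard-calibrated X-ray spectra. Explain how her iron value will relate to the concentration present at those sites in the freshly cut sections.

Protons excite characteristic X-rays in proportion to the amount of each element, whatever its chemical form, so nickel locates the nets while iron is counted separately. Could the stain distort that count? At 99.999% purity, even a 100 mM nickel deposit brings only about 1 μM iron, against tissue levels of roughly hundreds of micromolar. The mild, near-neutral staining solutions should remove little of the protein-bound iron that has already survived embedding. Nickel Kα at 7.48 keV is well resolved from iron Kα at 6.40 keV, and secondary fluorescence is negligible in so thin a section. Her value should therefore closely match the concentration at those sites in the freshly cut sections, within counting and calibration error.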